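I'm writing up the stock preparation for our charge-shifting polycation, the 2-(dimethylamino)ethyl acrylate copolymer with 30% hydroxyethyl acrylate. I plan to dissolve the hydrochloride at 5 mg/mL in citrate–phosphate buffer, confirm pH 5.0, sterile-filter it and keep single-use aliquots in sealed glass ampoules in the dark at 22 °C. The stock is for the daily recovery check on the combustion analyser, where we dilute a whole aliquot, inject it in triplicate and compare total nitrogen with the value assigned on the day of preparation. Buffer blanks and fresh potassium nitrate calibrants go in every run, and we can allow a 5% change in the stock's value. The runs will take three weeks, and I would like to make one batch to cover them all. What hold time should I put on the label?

The ester side chains of this polymer hydrolyse in water, leaving acrylic acid units on the backbone and releasing dimethylaminoethanol. Holding it at pH 5 slows that considerably, though I would still expect some change over three weeks at 22 °C. That would matter in a binding or charge assay. Your analyser, however, burns both the polymer and the released amino alcohol, so hydrolysis only matters if it keeps nitrogen from reaching the furnace.

Evaporation is one way that could happen, since free dimethylaminoethanol is volatile. But its pKa is around 9, so at pH 5 it is almost entirely a dissolved salt, and the ampoule is sealed anyway. The seal also prevents water loss from concentrating the stock. Hydrolysis of the hydroxyethyl acrylate units releases ethylene glycol, which contains no nitrogen, and microbial growth should be excluded by filtration and single use.

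The polymer could also leave solution. Polycations stick to glass, but a 5% loss would mean 250 micrograms from each millilitre, whereas an adsorbed layer in a small ampoule should hold a few micrograms at most. Any loss on the filter happens before you assign the value from the finished stock. As carboxylates accumulate, the chains could associate with each other or with citrate, but slow hydrolysis and the hydrophilic comonomer make substantial precipitation unlikely. Diluting the whole aliquot also reduces the chance of sampling it unevenly.

That leaves the possibility that the two forms of nitrogen give different responses. Both are the same kind of tertiary amine, and I would expect them to convert very similarly in a working furnace. Your fresh nitrate calibrants and buffer blanks already cover daily changes in sensitivity and background.

I am confident that total nitrogen will stay well within your 5% allowance, so go ahead with one batch, stored as planned. Label it "Hold time 21 days at 22 °C, for total nitrogen recovery checks only."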